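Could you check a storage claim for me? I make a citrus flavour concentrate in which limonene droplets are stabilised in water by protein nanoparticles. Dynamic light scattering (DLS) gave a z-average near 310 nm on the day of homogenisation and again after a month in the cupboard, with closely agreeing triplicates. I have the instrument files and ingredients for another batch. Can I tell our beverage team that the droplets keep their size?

Not yet. Limonene is slightly water-soluble, so it can migrate from small droplets into large ones, and a z-average can stay flat during this ripening. The evidence comes from a few copolymer-stabilised emulsions, so check your protein system directly.

1. Compare the initial and final polydispersities in your files. A clear rise indicates broadening.
2. Measure a new batch fresh and weekly by analytical centrifugation, which separates sizes before detecting them. Try 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm.
3. Convert creaming velocity v to diameter with d = √[18ηv/(Δρa)], where η is aqueous viscosity, Δρ the density difference and a the centrifugal acceleration.
4. Overlay the volume-weighted cumulative distributions. Report the mean, but give most attention to the distribution's standard deviation and any coarse tail or second population.
5. Look for large droplets by microscopy, and age a squalane control, which should barely ripen.

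Make your claim only if width and mean both stay within replicate scatter. Until then, tell the team that the extent of coarsening is undetermined.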